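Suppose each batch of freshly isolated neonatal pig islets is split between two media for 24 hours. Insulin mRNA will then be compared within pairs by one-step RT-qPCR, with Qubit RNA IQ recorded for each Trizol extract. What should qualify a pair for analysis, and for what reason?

Amplification requires unbroken template, so unequal breakage can imitate unequal expression. Day 1 RNA from these islets is heavily and variably degraded, so pairing cannot guarantee equal damage. IQ can pass such RNA, which, on sparse evidence, amplifies poorly. It follows that qualification needs electrophoresis.

Acinar RNase may cause the damage, but that is unproven, and why IQ misses it is unknown. The decision needs neither explanation. Measure the RNA integrity number on a Bioanalyzer first, and admit only pairs whose members are adequately and similarly intact.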